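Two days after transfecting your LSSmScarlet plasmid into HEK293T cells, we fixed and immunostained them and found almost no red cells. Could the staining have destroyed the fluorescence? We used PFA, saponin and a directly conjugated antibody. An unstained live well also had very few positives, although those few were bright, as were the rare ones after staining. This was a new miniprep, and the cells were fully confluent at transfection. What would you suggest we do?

The staining is very unlikely to be responsible, because your live well also had few positives and the rare stained ones stayed bright. This looks like poor transfection, most likely because the cells were fully confluent, with the new miniprep as the second suspect.

Seed healthy, low-passage cells the day before so they are 60 to 70% confluent at transfection. For a 24-well plate, start with about 100,000 cells and 500 ng DNA per well, using 1 to 1.5 µl Lipofectamine 2000 or 1.5 µg PEI. Form the complexes in serum-free medium for about 15 minutes.

Alongside, transfect a trusted GFP plasmid and, if you have it, an earlier LSSmScarlet prep. If only the new miniprep fails, suspect its concentration or purity. Check it on a gel with a diagnostic digest, since RNA can inflate absorbance readings, and make an endotoxin-free midiprep. If everything fails, try fresh reagent, test for mycoplasma and thaw new cells. If a clean prep still fails while GFP works, sequence the plasmid.

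Check the cells live at 24 to 48 hours, when well over half should be positive. Excite at about 470 to 488 nm and collect around 600 nm, because a standard red filter set excites LSSmScarlet poorly and can hide dimmer cells. Then stain as before, ideally on poly-D-lysine, as HEK293T cells wash off easily.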